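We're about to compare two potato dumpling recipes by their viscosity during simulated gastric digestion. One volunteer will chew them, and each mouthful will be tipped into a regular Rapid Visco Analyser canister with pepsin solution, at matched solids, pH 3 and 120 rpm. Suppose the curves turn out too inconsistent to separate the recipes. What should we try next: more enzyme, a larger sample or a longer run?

All three leave the starting arrangement unchanged, with a gummy lump sitting in thin fluid inside a featureless cylinder. In that arrangement, the stirrer may just take the lump with it. The probable reason is that nothing stands still for the lump to be broken against.

Chewed cereal foods can do this. For dumplings it is only a suspicion, but it would mean slow breakup and curves that depend on where the mouthful lodges. There is no established direction for the viscosity error, and you might conclude that the recipes are alike without having measured either digest properly. Interrupt a run and see whether the food is sitting on the paddle.

If it is, try baffles next. Fasten three plastic strips, 1 mm square and 50 mm long, vertically to the canister wall at equal spacing. With the standard paddle, the narrowest gap becomes about 1 mm. Resist shaving the paddle to make room, which probably encourages the dragging. Test the fixing in warm acid, make sure nothing jams, and look again for a riding lump before settling on one setup for both recipes.

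Don't be put off if the new traces look spikier. Momentary peaks are probably fragments being nipped at the strips, so log every second and use their fading as a qualitative sign of disintegration. Compare viscosities using the final baseline.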